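When one part of a molecule suppresses another, a big deletion can outperform a small one. Today's reading gave me a good example in beta-spectrin. With its first domain neatly removed, this protein barely binds a partner in yeast assays. Removing the next domain's first helix as well makes binding strong, probably by clearing access to the site. More generally, a whole panel of tidy constructs can inherit one obstruction and agree on the wrong answer.

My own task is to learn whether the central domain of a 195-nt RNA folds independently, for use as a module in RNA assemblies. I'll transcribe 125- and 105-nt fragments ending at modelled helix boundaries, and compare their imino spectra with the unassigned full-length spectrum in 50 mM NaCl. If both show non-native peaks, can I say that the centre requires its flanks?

Both tests would leave some flanking material in place, and retained material can cause a failure as readily as absent material can. Where spectrin keeps an inhibitory helix, my fragments could keep one side of a helix that the model got wrong. That strand would probably pair where it shouldn't, and I'd reject a self-sufficient module. Unlike the spectrin workers, I have no particular element to aim at, so I must search.

Two failures would leave the question open, since shorter RNA can be native where longer RNA isn't. Separately, there is limited evidence that a final nucleotide or two can govern the fold, unnoticed by prediction or probing. I'll take 10-nt steps inward from both ends, then recombine primers for asymmetric fragments, including some below 105 nt. Where new peaks give way to missing ones, I'll walk one end through the interval by single nucleotides. Any fragment keeping all core peaks without additions will get an imino NOESY overlay against full length before I call it independent.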